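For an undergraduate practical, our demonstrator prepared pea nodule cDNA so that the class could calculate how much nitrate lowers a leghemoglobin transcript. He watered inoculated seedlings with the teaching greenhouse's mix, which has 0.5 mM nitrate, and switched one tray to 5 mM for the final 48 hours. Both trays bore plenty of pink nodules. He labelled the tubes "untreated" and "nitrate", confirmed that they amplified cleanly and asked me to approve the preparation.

Grow fresh inoculated peas without nitrogen, and make the "untreated" cDNA from plants that never receive nitrate. A dose low enough to allow pink nodules can still suppress leghemoglobin mRNA, by very roughly half in Lotus. A similar loss here would make the class underestimate the fold repression about twofold.

Pea may respond differently, so give separate trays 0, 0.5 and 5 mM for the final 48 hours and have students compare both doses with zero. If he keeps the existing tubes, he should relabel them "low nitrate" and "high nitrate".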